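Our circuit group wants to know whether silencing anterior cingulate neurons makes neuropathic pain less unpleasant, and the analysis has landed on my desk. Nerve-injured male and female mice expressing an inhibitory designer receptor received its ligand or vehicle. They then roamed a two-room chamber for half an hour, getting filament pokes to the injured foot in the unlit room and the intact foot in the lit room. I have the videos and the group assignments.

Successful silencing should look like a mouse that keeps sitting in the dark. Unfortunately, so does a task that never taught avoidance. This task can work in males and fail in females without session totals giving it away, so I could end up announcing a sex-specific circuit that does not exist.

My first job is therefore to establish learning under vehicle, once for each sex. I will score six equal intervals, plot every animal's percentage in the lit room, and subtract interval one from interval six. I want to see mostly dark occupancy with a growing share of light. I will weigh the average gain, its confidence limits and the proportion of mice that gain. Support for a female failure is slim, so I should assume nothing either way.

Only in a sex that passes will I compare gains between ligand and vehicle. A sex that fails stays in the figures, with the circuit's role stated as inconclusive. A joint estimate requires both to pass and behave alike. Before saying anything about unpleasantness, I also need locomotion and reflex thresholds.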